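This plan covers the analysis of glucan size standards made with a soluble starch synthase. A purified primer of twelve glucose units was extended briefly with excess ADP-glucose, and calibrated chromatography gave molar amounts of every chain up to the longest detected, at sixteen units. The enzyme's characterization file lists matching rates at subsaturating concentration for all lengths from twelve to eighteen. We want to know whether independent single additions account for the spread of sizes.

Independent single additions give a Poisson distribution when all chain lengths react equally fast. An abrupt rate increase, like that of barley granule-bound starch synthase near eight units, can produce a tail without chain retention and calls for a model using individual rates. Here the rates match over the whole product range, so we will use the standard calculation. We will find the mean additions per chain, m, including unused primer, and predict the fraction with j additions as exp(−m) × m^j / j!. Agreement within measurement error will mean that single additions suffice.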